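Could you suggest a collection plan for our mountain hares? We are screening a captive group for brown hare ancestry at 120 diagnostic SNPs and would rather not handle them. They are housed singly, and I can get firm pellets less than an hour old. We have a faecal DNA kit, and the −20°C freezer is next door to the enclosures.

Most people would freeze the pellets and shave them later, but that risks losing over half the loci. Wash off the surface cells before freezing instead. At the enclosure, shake each pellet, unbroken, in your kit's starting volume of lysis buffer. Soaking is not enough. Discard the pellet, freeze the wash immediately at −20°C, and extract from that liquid alone within a month. This approach rests on koala evidence with one kit, so first check uncalled loci and genotype agreement in duplicate pellets from a few hares.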